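Negative results are inflated whenever scoring positive takes more than the property under study. Young adult worms making the protein APOE4 lay eggs poorly, but their egg-laying neurons pass inspection if damage is defined as breakage or death. What tracks the defect is axon kinking, whose cause is unknown.

A repaired relative of the enzyme cathepsin B can also be misjudged. It cuts proteins, yet is dismissed if it must respond normally to standard inhibitors, which it possibly binds differently. In both cases the criterion exceeds the question.

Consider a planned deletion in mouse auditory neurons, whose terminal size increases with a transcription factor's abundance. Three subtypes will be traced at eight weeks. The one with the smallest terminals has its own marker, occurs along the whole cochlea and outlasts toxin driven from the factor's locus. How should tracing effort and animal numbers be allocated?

Here the excessive criterion is death, standing in for expression as breakage did for damage and inhibition for catalysis. Treating the spared subtype as negative would earn it a token sample, too small to reveal a partial change.

Cells can withstand the toxin and still rely on the factor. Retinal cells with the least Brn3b shrink further on its deletion, and the light entrainment they support degrades. The cochlea may differ, so settle the allocation after a pilot. Measure background-subtracted in situ fluorescence in each subtype, verifying specificity in knockouts. If the survivors express the gene, budget for detecting smaller terminals there too, at matched cochlear positions. Calculate animal numbers from that subtype's pilot effect and between-animal variation, and allow enough mice to measure hearing performance on a graded scale.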